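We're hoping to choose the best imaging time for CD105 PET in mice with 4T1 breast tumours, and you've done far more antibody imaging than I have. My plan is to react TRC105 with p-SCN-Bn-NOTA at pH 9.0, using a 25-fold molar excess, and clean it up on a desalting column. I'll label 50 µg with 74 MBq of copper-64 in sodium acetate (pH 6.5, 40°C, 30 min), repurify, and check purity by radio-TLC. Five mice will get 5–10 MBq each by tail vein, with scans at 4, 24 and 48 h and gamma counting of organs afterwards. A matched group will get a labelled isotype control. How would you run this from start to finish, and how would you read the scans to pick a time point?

I'd run it as planned and expect 24 h to be the best compromise. At 4 h much of an intact antibody is still circulating, and by 48 h contrast may be a little better, but counts are much lower.

Is decay enough to spoil that last scan? With a 12.7 h half-life, about 27% remains at 24 h and 7% at 48 h. That leaves roughly 0.4–0.7 MBq before excretion, which is workable with a longer acquisition.

I'd conjugate in amine-free buffer for about two hours, desalt into metal-free buffer, then label and repurify as you describe. Aim for over 95% purity by radio-TLC, with EDTA to move loose copper, and confirm binding on CD105-positive cells. Match the groups for tumour size and antibody mass, and measure each syringe before and after injection.

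For the scans, I'd draw regions over tumour, heart, liver and muscle, and calculate decay-corrected percent injected dose per gram, plus tumour-to-blood and tumour-to-muscle ratios. After the 48 h scan, weigh and count the organs against a dose standard to check the image values.

Blood signal should fall while tumour uptake rises and levels off. Any IgG accumulates somewhat in leaky tumours, so the excess over your isotype control is the evidence for CD105 targeting. Pick the earliest time when that excess is clear and tumour uptake is near its plateau.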